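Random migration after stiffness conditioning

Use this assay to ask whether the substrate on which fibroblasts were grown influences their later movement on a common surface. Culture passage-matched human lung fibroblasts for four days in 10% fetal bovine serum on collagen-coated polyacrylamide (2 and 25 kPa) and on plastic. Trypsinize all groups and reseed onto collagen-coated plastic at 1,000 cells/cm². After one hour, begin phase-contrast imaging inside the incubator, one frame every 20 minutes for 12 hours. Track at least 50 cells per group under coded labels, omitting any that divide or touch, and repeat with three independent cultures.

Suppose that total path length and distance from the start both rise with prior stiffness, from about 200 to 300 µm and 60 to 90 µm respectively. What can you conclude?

Fibroblasts adjust their adhesions, cytoskeleton and gene expression to the stiffness beneath them. Trypsin releases their attachments but does not reset all of those adaptations. Because every group then moves on the same surface, differences reflect what the cells carried over. Path length measures total movement, while distance from the start also depends on how straight they travel.

Could the transfer itself produce the trend, by injuring or selecting cells unequally? Routine trypsinization is well tolerated by fibroblasts, and most attach to collagen within an hour. Selection would have to remove a large, motility-biased share of cells, in step with stiffness, to shift the mean by half. A slow start is also insufficient: losing 100 of 300 µm would take roughly four extra hours of immobility. Even the slowest group averages about 17 µm/h, an ordinary pace for healthy fibroblasts. Handling is therefore an unlikely explanation.

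If the trend holds in all three cultures, conclude that growth on stiffer substrates leaves these fibroblasts more motile over the 12 hours after replating. Mean speed rises from about 17 to 25 µm/h. The ratio of displacement to path length stays at 0.3, so the cells travel farther without travelling straighter. The two gels give the cleanest stiffness comparison, since plastic also differs in surface chemistry, and together they support a mechanical memory that persists through transfer.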